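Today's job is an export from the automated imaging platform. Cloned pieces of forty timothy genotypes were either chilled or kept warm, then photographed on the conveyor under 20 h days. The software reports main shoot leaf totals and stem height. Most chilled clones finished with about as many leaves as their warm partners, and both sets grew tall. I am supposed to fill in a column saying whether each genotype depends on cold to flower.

Neither output can fill that column, so for now it reads "undetermined". However accurately the camera counts, timothy's leaf total often barely moves when cold brings heading forward or makes it possible. Height won't help, since unchilled northern plants often build true stems whose tips remain vegetative. I could search the photographs for heads, but that would answer the question only for 20 h days, which can stand in for cold. The same genotype might need chilling at 16 h.

Here is the run I need.

First, I'll give vegetative clones 0, 2, 10, 12 or 15 weeks of short days at 4–6 °C, timed to reach the conveyor on one date. Known northern and southern material goes in too.

Next, I'll set the room to 15–20 °C and 16 h, keeping 20 h as an additional treatment if space allows.

For roughly 100 days, I'll note when each plant heads and what fraction do so. Plants without heads stay in the table.

Then I'll handle the tillers myself, calling each vegetative, elongating (nodes I can feel, but a vegetative apex) or generative, and cutting open ambiguous ones. I want separate generative percentages for main and side tillers, because the main ones are satisfied with less cold. Saturation is where both percentages and heading date cease to improve.

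Finally, I'll enter "cold-requiring" where only chilled clones head, "facultative" where chilling makes heading earlier or more complete, and "unresponsive" where warm clones do just as well. The daylength goes beside every entry. A genotype with no heads anywhere gets another try under longer days.

The basis for this protocol is a small amount of greenhouse work, and heading can vary between runs. I'll see whether my references behave as expected on our platform and repeat everything before releasing the labels.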